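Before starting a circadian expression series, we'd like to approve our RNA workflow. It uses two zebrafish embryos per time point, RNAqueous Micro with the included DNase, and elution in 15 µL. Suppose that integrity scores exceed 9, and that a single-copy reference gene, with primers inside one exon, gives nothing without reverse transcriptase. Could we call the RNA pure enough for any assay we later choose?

You would be inferring absence from a test that looks for something rare. Such a test goes blank while there is still material present, because a small aliquot may contain none of the particular marker being sought. A more plentiful marker keeps reporting well below that point.

Your gene occurs only twice per diploid genome, and integrity scores mostly describe ribosomal RNA. You could thus certify samples that still contain DNA, and later mistake it for transcription, especially from multicopy sequences. The blank would support only the narrower claim that DNA is below that assay's limit.

Don't let the DNase settle the question. On the limited evidence available, RNAqueous Micro leaves DNA at this input, some of it even after two digests, for no established reason. The RNeasy Plus Micro gDNA Eliminator column does better without any enzyme, so I'd switch, or else plan on an extra heat-labile double-strand-specific DNase treatment. Either way, add a multicopy repeat to your no-RT qPCR, using 2 ng of RNA and no-template controls. A weak repeat signal alone means traces, acceptable for ordinary genes. If the reference amplifies as well, digest and check again.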